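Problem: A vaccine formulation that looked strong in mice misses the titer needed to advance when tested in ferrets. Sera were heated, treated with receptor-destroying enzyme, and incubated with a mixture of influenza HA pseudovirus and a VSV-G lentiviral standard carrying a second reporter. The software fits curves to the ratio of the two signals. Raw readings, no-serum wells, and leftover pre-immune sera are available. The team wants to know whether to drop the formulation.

Hold the decision until you have examined the standard alone. Nonspecific activity against VSV-G can survive both treatments in ferret serum, whereas mouse serum appears to spare it. Apparent target infectivity equals true infectivity divided by the standard's surviving fraction. If half the standard is lost, a true 30% reads as 60%, and the vaccine looks weaker than it is.

1. For each reporter separately, calculate 100 × (signal with serum − background) / (signal without serum − background).
2. Look for VSV-G loss in concentrated serum that recovers with dilution.
3. If you find it, abandon the ratio. Refit the HA curves against no-serum wells, and confirm that paired pre-immune sera spare the target.
4. Judge the formulation on these recalculated titers.
5. For future ferret runs, try the modified RD114 envelope RdPro as the standard, first confirming that it stays flat with immune and pre-immune sera. Mice can use either envelope, and other species need both tested.

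How common or strong this inhibition is remains unknown, so let your raw readings show whether it explains the shortfall.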